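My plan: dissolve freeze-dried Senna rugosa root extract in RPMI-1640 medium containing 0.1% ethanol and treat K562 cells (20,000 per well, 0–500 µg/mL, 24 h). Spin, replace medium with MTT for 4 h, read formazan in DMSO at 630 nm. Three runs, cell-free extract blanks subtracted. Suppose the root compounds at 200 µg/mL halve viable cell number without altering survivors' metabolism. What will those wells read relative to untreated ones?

Those wells should read about 50% of untreated after blank subtraction. Formazan production is roughly proportional to viable cell number at this density, so half as many cells with unchanged metabolism will make about half as much.

Root pigments and polyphenols could add colour or reduce MTT directly, but most extract leaves with the medium before MTT goes in, and the cell-free blanks account for residue in the wells. Any remainder should be small beside a twofold difference. Spinning retains the suspended K562 cells similarly in both groups, and 0.1% ethanol is negligible. Reading at 630 nm, off the formazan peak, lowers both absorbances proportionally and preserves the ratio.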